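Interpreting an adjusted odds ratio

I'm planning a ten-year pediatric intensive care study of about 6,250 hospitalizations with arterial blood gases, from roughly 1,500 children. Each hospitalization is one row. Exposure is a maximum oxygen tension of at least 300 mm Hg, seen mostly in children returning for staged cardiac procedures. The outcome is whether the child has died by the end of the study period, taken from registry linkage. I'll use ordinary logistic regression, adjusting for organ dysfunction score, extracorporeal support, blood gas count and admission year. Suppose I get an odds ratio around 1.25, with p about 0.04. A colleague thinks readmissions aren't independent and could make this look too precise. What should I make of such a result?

Each child contributes about four rows with an identical outcome, so one death can be counted repeatedly. Exposure also clusters in the children who return for staged procedures. Ordinary regression treats these rows as independent and will understate the standard error.

At p = 0.04, an increase of only about 5% in that error removes significance. A plausible increase of 1.5-fold would give a 95% interval of roughly 0.9 to 1.7. Frequently admitted children also get extra weight, which can shift the estimate itself.

Your colleague is right. Reanalyse with one index admission per child, ideally modelling time to death, or at least use child-clustered standard errors. As it stands, the result does not establish an association.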